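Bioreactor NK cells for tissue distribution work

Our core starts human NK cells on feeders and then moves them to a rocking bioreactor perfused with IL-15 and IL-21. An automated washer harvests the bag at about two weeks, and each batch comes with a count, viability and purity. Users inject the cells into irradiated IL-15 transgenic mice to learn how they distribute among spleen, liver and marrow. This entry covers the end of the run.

1. Stain a sample for CD69, CD16, NKp46 and NKG2D two to four days before injection, so that you have a baseline.
2. That same day, wash the batch into cytokine-free RPMI with 10% serum at roughly a million cells per mL. This is the step that matters most. Cells stimulated up to harvest stay activated through the washer and can make mice lose substantial weight in 24–48 hours.
3. Disconnect the supplemented reservoir and feed only plain medium, because further cytokine would undo the rest. Carry surplus cells, as some will die.
4. Repeat the stain at harvest. Lower CD69 indicates that activation has eased, while steady viability and receptors suggest that the cells remain fit.
5. Wash and inject ten million cells intravenously. Confirm the strain, since the cells now depend on its human IL-15.
6. Weigh before dosing and every day, observing humane endpoints, because donors differ widely.
7. Try new donors in a small irradiated cohort, as the ideal rest length is unknown. Require steady weight, minimal plasma human IFN-γ and detectable NK cells at three weeks.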